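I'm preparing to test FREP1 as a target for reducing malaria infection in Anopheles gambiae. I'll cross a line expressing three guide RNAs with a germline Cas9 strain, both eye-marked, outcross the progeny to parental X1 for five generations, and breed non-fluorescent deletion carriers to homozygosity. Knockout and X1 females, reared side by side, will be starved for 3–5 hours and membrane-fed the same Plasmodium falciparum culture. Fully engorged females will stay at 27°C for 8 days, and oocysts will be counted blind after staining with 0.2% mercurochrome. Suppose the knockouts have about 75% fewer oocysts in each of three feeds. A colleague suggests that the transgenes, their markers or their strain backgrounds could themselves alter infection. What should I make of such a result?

The colleague's concern can be assessed by following what is inherited. Cas9 and the guides create the deletion, after which their insertions segregate from it. Each carries an eye marker, so choosing non-fluorescent carriers leaves the transgenes and markers behind, and no deposited Cas9 or guide RNA would persist through the later generations. Five outcrosses to X1 reduce unlinked donor ancestry to roughly 3% or less, removing most off-target mutations as well. DNA close to FREP1 persists longer, but to explain the result it would have to carry a separate variant that cuts infection fourfold. That is possible, but much less likely than an effect of deleting a midgut protein implicated in ookinete invasion.

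The parasites can be followed in the same way. Both groups receive gametocytes from one culture, and the first opportunity for unequal loss is the blood meal. Knockouts might feed less readily or take less blood. Selecting fully engorged females removes non-feeders and partial feeders, and the remaining meals would need to be roughly a quarter of the normal volume to explain the result alone. A modest difference is plausible, but one that large would be conspicuous.

Ingested parasites must then fertilise, become ookinetes and cross the midgut. Both groups do this at the same suitable temperature, and by day eight the oocysts are readily visible with mercurochrome. Females that die are lost from the count, but mortality would have to be both heavy and selective for highly infected knockouts to manufacture this difference.

The result would therefore be good evidence that losing FREP1 reduces P. falciparum oocyst load by about 75% under these conditions, supporting it as a target. The breeding scheme adequately addresses the colleague's objection. An independent allele or rescue would exclude the small residual chance of a linked variant, while sporozoite and fitness measurements would establish its value for blocking transmission.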